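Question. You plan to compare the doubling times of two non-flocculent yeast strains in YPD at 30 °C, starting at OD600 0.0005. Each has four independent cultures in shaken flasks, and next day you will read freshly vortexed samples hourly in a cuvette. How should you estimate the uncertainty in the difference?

Model answer. A very thin inoculum followed optically raises the question of whether the beam meets a representative sample. It may not if cells settle and multiply where they land. In an unshaken microplate, yeast this sparse form separate microcolonies, and replicate curves disagree according to where those lie. Such plates need a continuous lawn, from a start near 0.01 in 200 µL.

That problem requires cells to stay put, however. These are shaken as they grow and vortexed before reading, so the beam crosses a uniform suspension, and the inoculum can stand.

Fit the logarithm of blank-corrected OD against time for each flask, using exponential-phase readings within the instrument's linear range. Convert the slopes to doubling times, and calculate an ordinary two-sample confidence interval, with four values per strain.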